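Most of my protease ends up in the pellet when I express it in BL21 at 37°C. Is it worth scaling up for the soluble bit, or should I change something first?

Change the temperature first. Grow to an OD600 of about 0.6, cool to 18°C, and induce overnight with 0.1 to 0.2 mM IPTG. Try 50 mL cultures and compare total, soluble and pellet fractions on a gel, making sure lysis is complete, since unbroken cells look like insoluble protein.

If that doesn't help, try an MBP or SUMO fusion, or SHuffle cells if it has disulfides. Check the construct too, because many proteases need their propeptide to fold. Refolding from the pellet is a reasonable fallback, especially for small secreted proteases.

Scaling up as it stands is fine if you only need a milligram or so, but first check that a small purification gives active protein that runs outside the void on gel filtration.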